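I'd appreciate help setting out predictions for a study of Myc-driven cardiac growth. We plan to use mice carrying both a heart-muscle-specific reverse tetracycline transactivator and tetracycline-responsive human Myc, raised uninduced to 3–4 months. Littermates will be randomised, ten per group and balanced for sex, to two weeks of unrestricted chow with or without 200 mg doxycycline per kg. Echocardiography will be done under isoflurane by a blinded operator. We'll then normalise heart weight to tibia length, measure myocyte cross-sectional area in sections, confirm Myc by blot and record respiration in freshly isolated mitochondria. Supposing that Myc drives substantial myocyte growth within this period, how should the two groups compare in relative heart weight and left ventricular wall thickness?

The reverse tetracycline transactivator binds its target promoter when doxycycline is present, so treated mice should begin making human Myc in their cardiomyocytes within days. A mouse eating roughly 3–4 g of this chow daily receives around 25 mg of doxycycline per kg of body weight, an ordinary inducing dose. Myc then increases ribosome production and protein synthesis. Because myocytes make up most of the heart's mass, substantial growth of these cells will register in the whole organ.

Only one group receives doxycycline, which can inhibit mitochondrial translation, so it is reasonable to ask whether the drug itself could distort the comparison. Two weeks at this dose is very unlikely to enlarge a healthy heart appreciably or cancel strong Myc-driven growth. It could matter for a subtle respiratory difference, for which doxycycline-fed littermates lacking the Myc transgene would be useful, but it does not alter the size prediction. Tibia length is essentially stable at this age, so any change in appetite or body weight will not distort your denominator.

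The induced mice should therefore have a higher ratio of heart weight to tibia length and thicker left ventricular walls, seen in both the septum and posterior wall in diastole. Larger myocyte cross-sectional areas and a clear human Myc band should accompany these changes, while their uninduced littermates should remain around the normal values for their sex and strain.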